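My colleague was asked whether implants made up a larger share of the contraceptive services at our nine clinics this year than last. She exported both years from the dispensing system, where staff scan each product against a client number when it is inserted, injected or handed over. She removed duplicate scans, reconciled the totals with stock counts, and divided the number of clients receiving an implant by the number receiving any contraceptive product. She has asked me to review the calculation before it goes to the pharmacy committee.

I first considered whether implants could be undercounted. That is a real risk when women are asked an open question about what they use. Describing and asking about each method can uncover substantial modern use, sometimes doubling reports of implants and injectables. Those modern gains can rival traditional gains when every method counts, and they are usually larger when each woman is coded by her most effective method. The evidence is mixed across settings, so a team with interview data should check locally by recording answers before and after prompts.

Her numbers, however, come from products scanned at the moment of care. No client had to recall or volunteer anything, and the committee's question concerns what our clinics provided. Prompting would have nothing to recover. Her approach is right, and I would complete it in the ordinary way.

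1. Keep the same nine clinics, product definitions and calendar boundaries for both years.
2. Remove duplicate scans and reconcile the totals with stock movements, as she has done.
3. Count the distinct clients receiving any contraceptive product in each year, so that a woman who returns for four injections appears once.
4. Count the distinct clients receiving an implant in each year, and divide by that year's client total.
5. Subtract last year's share from this year's, and express the change in percentage points.
6. Show the counts beside the shares, both overall and by clinic, so that the committee can see whether implants rose or other products fell.

The table should be titled "Share of contraceptive clients receiving an implant during the year", because it measures provision. Women still using an implant from an earlier year fall outside that question. I recommend sending it on without any correction factor or client survey.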